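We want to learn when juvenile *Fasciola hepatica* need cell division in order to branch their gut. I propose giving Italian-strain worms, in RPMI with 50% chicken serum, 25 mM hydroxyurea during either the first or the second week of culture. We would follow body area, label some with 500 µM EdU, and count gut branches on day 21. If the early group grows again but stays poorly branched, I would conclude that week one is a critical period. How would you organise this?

First establish whether division restarts, because your conclusion depends on the block ending when the drug comes out. After a week at this dose, juveniles are enlarging by the third drug-free day but still have very few EdU-positive nuclei. Whether they recover later is an open question. Poor branching could therefore reflect a block lasting well beyond week one.

Run a pilot for each treatment window. On the last day of exposure, and three and seven days afterwards, give separate batches a 24-hour EdU pulse and measure the presumed stem cell markers *nanos* and *ago-2*. Compare each batch with untreated worms of equal age. Date the end of the block from the return of labelling and markers, whatever body area does.

If both remain depressed, try reducing the dose and repeat the pilot. Labelling is already reduced at 10 mM, but you would have to find out whether any dose is reversible.

Compare the two windows only once you have shown recovery. Until then, report the effect of treatment on branching and make no claim about a critical week.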